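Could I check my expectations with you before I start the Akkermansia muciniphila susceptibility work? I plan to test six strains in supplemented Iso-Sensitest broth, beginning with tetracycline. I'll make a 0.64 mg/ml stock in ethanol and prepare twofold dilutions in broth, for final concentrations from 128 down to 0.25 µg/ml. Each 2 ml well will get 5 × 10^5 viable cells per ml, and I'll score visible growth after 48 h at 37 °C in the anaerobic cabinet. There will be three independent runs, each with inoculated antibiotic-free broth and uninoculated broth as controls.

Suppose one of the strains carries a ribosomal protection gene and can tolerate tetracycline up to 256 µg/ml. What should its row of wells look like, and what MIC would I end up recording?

On paper, a strain that tolerates 256 µg/ml should grow in every well, and you would record an MIC of >128 µg/ml.

But let me work out what comes in with the drug. Your stock is only 640 µg/ml, so reaching 128 µg/ml takes 0.4 ml of it in a 2 ml well. That is 20% ethanol. Going down the row, you have 10% at 64 µg/ml, 5% at 32, 2.5% at 16 and 1.25% at 8. I would expect no growth at 20% or 10%, and 5% could well be inhibitory too. I don't know your strains' exact tolerance, but ribosomal protection does nothing against ethanol. Your antibiotic-free control contains no solvent, so it would look healthy, and three runs would simply repeat the error.

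Could you make the stock from tetracycline hydrochloride in water instead? A fresh, filter-sterilised solution at 5.12 mg/ml, protected from light, needs just 50 µl for the top well. If you keep any ethanol, hold it to roughly 1% or less and include a matched solvent control. To bracket this strain's endpoint, extend the series to at least 512 µg/ml.

As written, then, I'd expect growth in the lower wells and clear wells at the top, giving an apparent MIC of roughly 32 to 64 µg/ml, possibly 16. That endpoint would be set by ethanol and would substantially understate the strain's resistance.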